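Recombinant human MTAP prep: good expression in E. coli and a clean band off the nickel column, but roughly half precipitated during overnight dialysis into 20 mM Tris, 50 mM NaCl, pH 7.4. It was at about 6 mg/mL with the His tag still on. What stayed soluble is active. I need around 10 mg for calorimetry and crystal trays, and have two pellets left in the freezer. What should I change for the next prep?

Raise the salt, add a reducing agent and skip the overnight dialysis. The likeliest cause is concentrated protein sitting in low salt fairly near its isoelectric point, with cysteine oxidation and leached nickel possibly contributing.

1. Test buffers on your surviving protein first. Compare 150 and 300 mM NaCl at pH 7.5 and 8.0, with fresh reductant, overnight at about 6 mg/mL, then spin and measure A280.
2. Process just one pellet, starting with 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP unless the test suggests otherwise.
3. Add 1 mM EDTA to the eluted fractions to stop nickel bridging the tags, and desalt or gel filter the same day, collecting the trimer.
4. Hold it at 1 to 2 mg/mL and flash-freeze aliquots. Concentrate to around 10 mg/mL just before setting trays.

If it still precipitates, cleave the tag if you can, or try adding phosphate, a substrate that may stabilise it. Phosphate affects ligand binding and readily gives salt crystals, so choose its concentration deliberately.

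For calorimetry, keep TCEP rather than DTT, and save the final buffer for dissolving your ligand. About 10 to 30 µM subunit is usually enough, so your soluble material may cover those runs if it looks clean on gel filtration.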